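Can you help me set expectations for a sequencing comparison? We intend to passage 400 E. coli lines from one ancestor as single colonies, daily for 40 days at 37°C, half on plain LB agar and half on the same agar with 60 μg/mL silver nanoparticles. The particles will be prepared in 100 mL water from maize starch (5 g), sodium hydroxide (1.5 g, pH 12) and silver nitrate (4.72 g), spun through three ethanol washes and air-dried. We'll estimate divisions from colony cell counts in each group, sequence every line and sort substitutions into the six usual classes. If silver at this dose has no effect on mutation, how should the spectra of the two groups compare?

The spectra should match within sampling noise. Assuming a repair-proficient ancestor, expect transitions to make up a little over half of substitutions in both groups, with G:C→A:T the largest class.

Each group accumulates roughly 220,000 generations, giving around 200 substitutions, so common classes can differ by five to ten percentage points by chance. Compare the six counts with a chi-square or exact test.

Carryover from the alkaline synthesis shouldn't separate the groups. Even if the entire dose were sodium hydroxide, it would be only 1.5 mM, and washed particles will carry a small fraction of that. Fewer divisions on silver would lower the total count while leaving the expected proportions unchanged.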